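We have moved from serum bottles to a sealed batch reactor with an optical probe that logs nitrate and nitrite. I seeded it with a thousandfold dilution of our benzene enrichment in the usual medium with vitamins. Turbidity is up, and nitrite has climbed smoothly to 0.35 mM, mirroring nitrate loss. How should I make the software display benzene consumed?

Label that trace "nitrate-reducing activity", because probably little or no benzene has gone yet. After heavy dilution, non-degraders can grow first, apparently on additives such as vitamins, and produce several tenths of a millimolar nitrite. Dividing by 10–15 nitrite per benzene would display consumption that may never have happened.

Measure reactor benzene by gas chromatography, and run a benzene-free vessel alongside. Similar nitrite there points to other donors. Sample more often when nitrite accumulation slows and falls behind nitrate loss, since degradation may begin then. Confirm that transition against measured benzene.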